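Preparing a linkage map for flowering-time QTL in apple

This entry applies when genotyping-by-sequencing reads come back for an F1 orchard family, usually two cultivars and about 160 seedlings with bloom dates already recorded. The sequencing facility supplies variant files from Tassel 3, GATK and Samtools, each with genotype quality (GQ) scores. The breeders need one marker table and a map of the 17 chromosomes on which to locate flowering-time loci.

In a diploid full-sib family, a biallelic site should be heterozygous in about none, half or all of the progeny. This lets you count errors without knowing the true genotypes.

1. Drop unrelated or poorly sequenced trees, repeats and sites fixed for the alternative allele, because they distort the counts. After GQ filtering, require calls in about 80% of trees.

2. Keep each caller's entire remaining output. Overcalled heterozygotes mostly create rare-allele SNPs at monomorphic sites, so callers can look equally good at shared, segregating markers while differing enormously elsewhere.

3. For the n trees called at a site, calculate Ho = heterozygotes/n and MAF = minor allele copies/(2n). Classify with these, since parental calls may be absent or mistaken.

4. Keep four separate error totals.
   - Ho <0.2 means AA×AA. Count all calls containing the minor allele. This total can separate callers most sharply.
   - Ho 0.2–0.8 with MAF ≤0.37 means AA×Aa. Count minor-allele homozygotes and inconsistent parents.
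   - Ho 0.2–0.8 with MAF >0.37 means Aa×Aa. Count homozygous parents.
   - Ho >0.8 means AA×aa. Count homozygous seedlings and heterozygous parents. A caller biased toward heterozygotes looks deceptively good here.

5. Repeat over several GQ cutoffs, because the scales are not equivalent. Spurious SNPs can be around thirtyfold more numerous with Tassel 3 at GQ ≥99 than with GATK at GQ ≥20. Support for that ratio is narrow and dated, so rely on your own totals.

6. Define yield as calls in the two middle, mappable classes. Plot monomorphic and mappable errors separately against yield, and AA×aa errors against that class's calls. Select the caller and cutoff at matched yield, so that discarding data earns no advantage.

7. Map with sites having Ho around 0.4–0.6 and consistent parents, which excludes most spurious SNPs from any caller. Widen the window for small families.

8. Confirm Ho clusters near 0, 0.5 and 1, mappable MAF peaks near 0.25 and 0.5, and 17 linkage groups before scanning for QTL. The totals cannot reveal false heterozygotes in seedlings at mappable sites.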